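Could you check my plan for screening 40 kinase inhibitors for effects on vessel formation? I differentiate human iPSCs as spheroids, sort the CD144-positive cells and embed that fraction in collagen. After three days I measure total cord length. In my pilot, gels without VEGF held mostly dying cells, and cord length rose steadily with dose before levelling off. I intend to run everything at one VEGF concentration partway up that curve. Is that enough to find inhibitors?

Yes, one concentration suits this assay. A single medium becomes a problem when endothelial and mural cells differentiate together in embedded spheroids. Those cultures build networks without added growth factors, probably by supplying their own. VEGF and FGF2 then mainly change how the vessels form, and compounds need testing both with and without them.

You embed only sorted endothelium, and it fails without VEGF. An unsupplemented screen would have no network to inhibit, so go ahead as planned.

1. Fit the pilot curve and choose a dose giving roughly 50–80% of the maximal response, with healthy cells.
2. Put vehicle wells, wells without VEGF and a known VEGF receptor inhibitor on every plate, matching the solvent throughout.
3. Calculate percent inhibition from cord length as 100 × (vehicle − compound)/(vehicle − no VEGF).
4. Set the hit threshold from the scatter of the vehicle wells, and add a viability stain to flag cell loss.
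5. Confirm hits with a concentration series on independently differentiated and sorted batches.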